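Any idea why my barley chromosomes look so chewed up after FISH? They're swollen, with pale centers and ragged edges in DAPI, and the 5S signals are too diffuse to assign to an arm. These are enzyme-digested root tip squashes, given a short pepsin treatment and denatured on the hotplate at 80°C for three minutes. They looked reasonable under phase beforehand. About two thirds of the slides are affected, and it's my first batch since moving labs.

This sounds like overdenaturation, which gives swollen, hollow chromosomes and smeared signals. Your new hotplate may run hotter than the old one at the same setting, and uneven heating could explain why some slides survive. Measure the temperature on a dummy slide at several positions, then try 72 to 75°C for two minutes, assuming your mix contains about 50% formamide.

Weak fixation is the next suspect, since it makes chromosomes vulnerable to heat. After pepsin, fix for ten minutes in fresh 4% formaldehyde, wash in 2x SSC, dehydrate and air dry. Drying new squashes overnight at 37°C also toughens them. The new lab's pepsin could be more active too, so halve the time, or omit it if there is little cytoplasm.

To separate these, take slides from one preparation and compare 73°C for two minutes with your current conditions, each with and without pepsin, postfixing them all. Use hybridization mix without probe and go straight to DAPI for an answer the same day. Damage only at 80°C points to heat, while damage following pepsin at both temperatures points to digestion.

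If everything still looks chewed, fix new roots in fresh 3:1 ethanol and acetic acid, shorten the enzyme digestion and replace the formamide. Hold back your best spreads until the test slides look right.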